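Seeing far more guanine-rich motifs in a bacterial genome than in shuffled copies, a hasty reader concludes that evolution favoured them. Yet guanine-rich patches produce such motifs by chance, and shuffling the whole genome smooths those patches away. The two sides differ in a background property that raises the score unaided.

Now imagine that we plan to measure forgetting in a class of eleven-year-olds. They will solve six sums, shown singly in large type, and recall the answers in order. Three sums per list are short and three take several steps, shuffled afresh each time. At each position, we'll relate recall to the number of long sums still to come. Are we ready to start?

Shuffling sounds reassuring, but dealing from a fixed pack makes the groups differ in composition, and composition can move a score. For motif count, read recall. For guanine-rich patches, read short-sum answers. Any answer with three long sums still to come must itself come from a short sum. Our longest delay is packed with favourable material, and we might conclude that children hardly forget.

Why favourable? It is an observed fact that children recall multi-step answers worse, with position balanced, even though those steps precede the retention interval. Running totals may interfere, but that remains untested. So change the lists first. Toss a coin for every sum's length, letting the mix vary. Tabulate recall by position, own length and later long sums. Estimate the own-length cost separately, and compare delays only between cells that share both position and own length.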